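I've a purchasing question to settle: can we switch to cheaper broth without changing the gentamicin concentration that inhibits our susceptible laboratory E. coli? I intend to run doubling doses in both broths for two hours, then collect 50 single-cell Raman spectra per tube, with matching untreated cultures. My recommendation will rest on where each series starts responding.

I need trustworthy endpoints first. Gentamicin pushes this strain's spectra in opposing directions and leaves about half unchanged near the inhibitory threshold, so means understate the response. The new broth could behave likewise.

I'll plot control-subtracted cells on two principal components for each broth, dose and day. If two tails appear, I'll train a radial-kernel support vector machine on untreated versus inhibited cells and try five-cell majority votes. That might not improve on means, so I'll check both against growth on withheld days, including resistant strains, and compare broths using the winner.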